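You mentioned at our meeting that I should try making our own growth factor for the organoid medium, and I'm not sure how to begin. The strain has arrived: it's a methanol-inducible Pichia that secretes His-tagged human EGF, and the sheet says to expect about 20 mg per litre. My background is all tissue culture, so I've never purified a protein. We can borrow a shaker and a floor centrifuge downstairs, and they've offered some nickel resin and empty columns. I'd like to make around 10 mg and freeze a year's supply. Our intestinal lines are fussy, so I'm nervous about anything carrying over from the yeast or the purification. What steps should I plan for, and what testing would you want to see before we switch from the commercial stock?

Plan on one litre, allowing for losing half. Grow in BMGY, then induce in BMMY in baffled flasks at 28°C and 250 rpm, adding 0.5% methanol daily for three days. Rehearse with 50 mL first.

Spin out the yeast, adjust the supernatant to pH 7.5, filter, and bind to about 5 mL of resin. Wash with 20 mM imidazole and elute with 250 mM. Dialyse thoroughly into PBS to remove imidazole and nickel, using a 2 kDa membrane because EGF is tiny. Filter sterilise and freeze aliquots at −80°C.

Before switching, I'd want a clean tricine gel, a BCA concentration (yeast pigment inflates A280), endotoxin and sterility tests, and a dose response matching commercial EGF. Then grow your fussiest line in both for three passages.

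Only if it's yellow and underperforms, try rewashing some on nickel with 20 column volumes of 1% LDAO detergent to loosen pigment, then 30 without. Retest, since LDAO could harm EGF or organoids.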